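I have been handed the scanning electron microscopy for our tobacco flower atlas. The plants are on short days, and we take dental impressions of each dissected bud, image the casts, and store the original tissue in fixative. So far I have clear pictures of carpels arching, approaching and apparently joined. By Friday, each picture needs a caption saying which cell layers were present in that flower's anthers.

Most people would match each cast to the staging table and write "no tapetum yet" under every open pistil. I can't do that, because carpels stay open across anther stages. Under short days, the inner tapetum precedes fusion by roughly two days, so those captions could run a stage behind. Sharper images would not help.

What I need is the tissue behind each picture. I will section every stored original and give it separate entries for inner tapetum, outer tapetum and fusion. Even a seam that looks closed on a cast needs checking for two distinct epidermises. I will also record pistil length, from sections when it is under 3 mm, and plot all three entries against it.

Where the tips nearly meet, I expect an inner tapetum only, while carpels just starting to arch may have none. That expectation has a narrow basis in one cultivar, so each caption will follow its own sections. Buds that fit two stages stay in the atlas, because they show which surface features cannot predict the anther.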